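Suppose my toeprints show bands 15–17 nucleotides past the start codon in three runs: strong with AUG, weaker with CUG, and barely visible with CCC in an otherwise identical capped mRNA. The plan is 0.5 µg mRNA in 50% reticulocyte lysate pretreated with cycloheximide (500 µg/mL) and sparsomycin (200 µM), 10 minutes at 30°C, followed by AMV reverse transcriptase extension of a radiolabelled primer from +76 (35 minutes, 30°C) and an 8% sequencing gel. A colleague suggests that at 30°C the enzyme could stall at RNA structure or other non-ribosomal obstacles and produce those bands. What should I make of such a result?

I start with position: a ribosome holding the start codon in its P site stops reverse transcriptase about 15–17 nucleotides downstream, just where these bands lie. Still, AMV enzyme does pause at structure at 30°C, so could a hairpin imitate that? The three RNAs differ by only one to three bases, and the enzyme, arriving from +76, stops some 13 nucleotides short of them. Those bases could alter folding by a few kcal/mol, but they would have to create an obstacle at exactly the ribosomal distance, with strengths that happen to follow initiation efficiency. That is a large coincidence. Any obstacle shared by the RNAs also appears with CCC, so it can account for little more than that faint band.

Next I wonder whether anything runs out. Assuming a few hundred to a thousand nucleotides, 0.5 µg is roughly 1.5–5 pmol of mRNA, comparable to the few picomoles of ribosomes in a small reaction. Cycloheximide at about 1.8 mM and sparsomycin at 200 µM far exceed ribosomes at a few tenths of a micromolar. Ten minutes allows loading, and 35 minutes is ample for copying about 60 nucleotides. Because arrested ribosomes accumulate, AUG could approach a plateau and flatter CUG, but that would compress the difference without reversing it.

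I would read these as real, codon-dependent ribosomal toeprints, with initiation complexes forming efficiently at AUG, less efficiently at CUG and scarcely at CCC. I would quantify each band as a fraction of its lane's extension products, subtract the CCC background, and report relative occupancy rather than initiation rate.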